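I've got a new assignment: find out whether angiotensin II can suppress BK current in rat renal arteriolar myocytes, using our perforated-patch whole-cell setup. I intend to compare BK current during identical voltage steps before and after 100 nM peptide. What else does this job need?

My currents will reflect both the peptide's calcium signal and any inhibition it causes. In cell-attached patches on these cells, angiotensin II alone changes nothing detectable, yet activity falls around 90% if ionomycin already holds calcium high. A flat trace could mislead me.

For perforated patch, that approach is only worth trying, with imaging to check for a further calcium rise. I'll apply 1 µM ionomycin in 1.8 mM calcium, add peptide or vehicle on top, and report 1 − current(both drugs)/current(ionomycin) as inhibition at high calcium.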